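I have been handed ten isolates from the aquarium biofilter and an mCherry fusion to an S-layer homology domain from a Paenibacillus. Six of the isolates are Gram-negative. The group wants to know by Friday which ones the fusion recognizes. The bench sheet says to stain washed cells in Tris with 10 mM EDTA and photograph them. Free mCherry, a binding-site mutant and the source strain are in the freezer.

My first instinct is that EDTA can only help, since it opens the outer membrane. But it does that by releasing lipopolysaccharide, and it disturbs S-layers too. If my probe binds something out there, I would wash away its target. I would never question six dark Gram-negatives, either, because I already expect them to lack the usual wall polysaccharide.

So all ten cultures get divided, along with the source strain. One half gets EDTA and the other gets none. I will try 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour, wash twice and score only cells that look intact by phase contrast. Surprising positives get checked against free mCherry and the mutant, once I know the mutant fails on the source strain.

The untreated halves define native binding. An isolate that glows only there still goes on Friday's list, and only one that is dark in both gets "no detectable binding."

The evidence for such losses is thin, so I cannot predict how many I will see. My paired tubes will tell me.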